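Can an organism go short while surrounded by food? The yeast Pichia, grown with plenty of fuel in diluted salts, sometimes abruptly destroys the protein it has been secreting. Dilution cuts its nitrogen store, and starvation possibly releases digestive enzymes. Adding an ammonium salt at the outset is the remedy.

The bacterium Erwinia repels fruit fly larvae from yeast paste resting on nutrient agar, but not on plain agar. Rich as the paste looks, it probably doesn't supply what the bacteria need to make their repellent. In both settings, an innocent simplification seems to take away a necessity.

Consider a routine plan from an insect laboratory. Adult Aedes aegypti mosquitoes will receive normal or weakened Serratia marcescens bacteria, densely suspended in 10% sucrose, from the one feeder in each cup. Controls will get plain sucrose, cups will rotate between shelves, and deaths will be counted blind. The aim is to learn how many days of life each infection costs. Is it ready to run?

This plan also pares provisions down to something that merely looks sufficient, which lets a shortage slip into the result. The sugar resembles the yeast's fuel or the bacteria's paste, and the overlooked necessity is clean water. Only the controls have an uncontaminated drink, so the infections will look costlier than they would in watered animals.

Nobody knows whether the insects shun the suspension, need more water after gut damage or keep reinfecting themselves. But the modest evidence available says that water restriction takes a few days from the normal strain's hosts and nearly two weeks from a weakened strain's, blurring their difference.

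The plan needs a second feeder, holding sterile water, replaced daily and set well apart from the sugar. Give it to all groups, keep matched cups without it for comparison, and culture a few guts after a day or two to confirm infection under both arrangements.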